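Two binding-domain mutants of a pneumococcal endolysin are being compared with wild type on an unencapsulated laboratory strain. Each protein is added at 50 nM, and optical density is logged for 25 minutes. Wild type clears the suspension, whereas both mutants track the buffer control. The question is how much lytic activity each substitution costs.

Record for at least three hours, until the curves plateau. Turbidity falls as cells burst, which may require accumulated wall damage, so active mutants can look inert for over an hour. If bursting times scatter logistically around t0 with width τ, control-corrected turbidity falls from A1 to A2 as

OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)].

Differentiating at t0 gives the maximal rate, (A1 − A2)/(4τ). That tangent covers half the drop in 2τ, so it meets A1 at t0 − 2τ, the lag. Report both separately. The mechanism is unproven and three hours is provisional, so check that your slowest curve finishes.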